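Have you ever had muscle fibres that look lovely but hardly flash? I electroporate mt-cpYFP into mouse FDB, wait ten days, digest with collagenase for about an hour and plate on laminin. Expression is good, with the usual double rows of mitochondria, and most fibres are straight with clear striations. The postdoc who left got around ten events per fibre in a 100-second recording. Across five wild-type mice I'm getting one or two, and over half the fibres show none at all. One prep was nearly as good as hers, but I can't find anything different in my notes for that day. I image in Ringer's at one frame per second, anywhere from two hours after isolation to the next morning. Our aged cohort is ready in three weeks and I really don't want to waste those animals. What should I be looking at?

I'd look first at substrate and temperature during imaging. Flashes depend on respiration, and fibres can look perfect while metabolically quiet. Some Ringer's recipes contain no fuel, so compare yours with the postdoc's and make it fresh with 10 mM glucose, at pH 7.4 with HEPES. Measure the temperature in the dish and match hers, because cooler fibres generally flash less. A warm room could explain your good prep without appearing in your notes.

Next is time since isolation, as two hours and overnight are quite different preparations. Check the good day's file timestamps and settle on one window, say two to six hours. Then consider detection. Run her raw movies through your analysis: if you also get one or two events, it's scoring. Compare the metadata too, especially excitation, pinhole, zoom and fibre area imaged. Your frame rate is fine.

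Do that reanalysis today, then split one young mouse's fibres between your current Ringer's and fresh buffer with glucose plus 1 mM pyruvate, each at room temperature and about 35°C. Allow 20 minutes to equilibrate, record ten fibres per condition, and repeat on sister dishes the next morning. Include 10 to 20 nM TMRE in a few dishes. Transient depolarizations without flashes point to cpYFP detection, while weak loading suggests stressed mitochondria. In that case, shorten the digestion to 45 minutes, triturate less, and check whether the collagenase lot has changed.

If they stay quiet, try a few brief tetani as a positive control, with BTS to limit movement, and ask the postdoc to watch a prep over video.

Confirm the best conditions in two more mice before touching the aged cohort, then run a young control on each imaging day. Report events per unit area, keep the silent fibres in, and treat the mouse as your replicate. Your real deadline may be electroporation in about eleven days, so if the baseline isn't steady by then, postpone by a week or two.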